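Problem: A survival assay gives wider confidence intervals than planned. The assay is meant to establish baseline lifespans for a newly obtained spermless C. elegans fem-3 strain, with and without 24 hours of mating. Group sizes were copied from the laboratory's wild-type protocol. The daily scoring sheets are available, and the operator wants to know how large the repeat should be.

Remedy: Sort the excluded animals by cause and group. Escape is a tempting suspect, but in fog-2 females, which also lack sperm, wall desiccation is rare. Vulval rupture can claim more than half of those never mated. A day of mating almost removes that loss, but internal hatching then takes roughly half. Size the repeat by dividing the required age-related deaths by 0.40–0.45 in both groups, counting only successful matings toward the mated total. Findings vary between laboratories and may not transfer to fem-3, so verify that fraction on your sheets or in a full-lifespan pilot.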